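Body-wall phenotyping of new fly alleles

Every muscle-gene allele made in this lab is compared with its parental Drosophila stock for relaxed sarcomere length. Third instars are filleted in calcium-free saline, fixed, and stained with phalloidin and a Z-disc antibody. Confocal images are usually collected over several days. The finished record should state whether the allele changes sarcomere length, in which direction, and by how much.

The central rule is to compare the same muscle at comparable fibre lengths. Sarcomeres keep lengthening as third instars grow, so staging alone can leave a small mutant wrongly recorded as having a shortening defect.

1. Select larvae of like size, and never use TM6B siblings or other Tubby carriers as controls. Tubby reduces both sarcomere and filament length.
2. Standardise pinning, because extra tension increases both of the lengths you will measure.
3. Image VL3 only, noting its end-to-end length beside its sarcomere length. Without both values, matching is impossible.
4. Run a pilot and plot one against the other for each stock. Not every laboratory sees the same relationship, so verify it here. Your slope, multiplied by the difference between mean fibre lengths, approximates what size alone contributes.
5. Enter a common fibre-length window in your notebook before the main experiment, so the outcome cannot influence it. Our default of 400–500 µm is a convenience and should move to where the stocks overlap. Establish it afresh for another muscle or stage.
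6. Dissect a surplus, because some fibres will fall outside. Where overlap is slight, collect better-matched larvae instead of extrapolating.
7. Compare genotypes using each larva's average over eligible fibres, since fibres from one animal are not independent. List the exclusions.
8. Inspect fibre-length balance, as groups can sit at opposite ends of the window. Fit `sarcomere_length ~ genotype + fibre_length + batch` to those averages and test whether the slopes differ. An effect lost on matching may be due to size.
9. When an allele changes fibre length itself, as in hypercontraction, file matched and unmatched results with body mass. Matching could otherwise mask the phenotype.
10. Do not cite sarcomere number as confirmation. Equally long fibres must hold more sarcomeres if each is shorter.
11. Before claiming direct control of length, measure crawling and stain myosin. Reduced contraction can lengthen sarcomeres, and changes may involve A-bands as well as I-bands.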